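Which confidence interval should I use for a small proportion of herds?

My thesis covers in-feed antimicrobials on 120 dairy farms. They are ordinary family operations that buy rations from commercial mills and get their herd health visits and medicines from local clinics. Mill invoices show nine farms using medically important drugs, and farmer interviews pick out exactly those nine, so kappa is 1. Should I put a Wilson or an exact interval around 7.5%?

Best answer: The detail that matters is that your farms get medicines from clinics, yet you have no clinic records. Veterinarians can sell premixes directly. Those are absent from mill paperwork, and farmers may omit them too, possibly because a few days of outbreak treatment are easily forgotten. Kappa stays at 1 when both sources miss the same farms.

Wilson is fine, but fix the numerator first. It might be only half what it should be, although that rough size is too weakly supported to use as a multiplier.

Get sales and prescriptions from each farm's clinics, including paper pads and older prescriptions that remained valid. Ask farmers explicitly about clinic products stirred into feed or milk. Sort prescriptions into filled by a mill, filled by a clinic and unfilled, then look for deliveries with no prescription. Your numerator is all farms with a purchase or reported use anywhere, with unfilled prescriptions shown separately.

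If you cannot get access, report "at least nine of 120" and name direct veterinary supply as the reason. No confidence interval accounts for that omission.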